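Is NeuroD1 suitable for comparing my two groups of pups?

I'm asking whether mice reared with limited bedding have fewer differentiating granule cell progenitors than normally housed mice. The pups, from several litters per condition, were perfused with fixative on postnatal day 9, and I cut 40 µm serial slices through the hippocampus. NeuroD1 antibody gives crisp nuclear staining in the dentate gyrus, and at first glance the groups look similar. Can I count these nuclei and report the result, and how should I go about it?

Yes, go ahead and count them. NeuroD1 becomes misleading when its mRNA is measured in bulk from hippocampal slices kept in culture, where it can hover near baseline while granule cell production falls about 90%. Your pups were perfused, so the cells developed in the animal and were fixed there. You are using NeuroD1 as a cellular marker in vivo, which is its established role.

1. Have a colleague code the slides so that you score them without knowing the housing condition.

2. Choose a random starting section and take a regular series, such as every sixth, through the whole hippocampus. Stain both groups together and include a control without primary antibody.

3. Outline the dentate gyrus using the same anatomical rules throughout. Decide beforehand whether to include the hilus, since progenitors are still distributed there at this age.

4. Fix your criterion for a positive nucleus before scoring, and confirm each against a nuclear counterstain. Staining weakens as cells mature, so a consistent threshold matters.

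5. Count with an optical fractionator, using a random grid placement, unbiased counting frames and guard zones. Measure the mounted section thickness as you go.

6. Estimate each pup's total as nuclei counted × (1/section sampling fraction) × (1/area sampling fraction) × (1/thickness sampling fraction). Totals are preferable to densities because rearing conditions could change dentate size.

7. Compare conditions using litter means, or a mixed model with litter as a random effect. Bedding was assigned to whole litters, so neither sections nor littermates are independent replicates.

8. Report the difference with its confidence interval, and describe it as a difference in NeuroD1-positive differentiating cells.

If the totals are similar and the interval is narrow, accept that this population is about the same size in both groups on day 9. Similar counts give you no reason to distrust the marker.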